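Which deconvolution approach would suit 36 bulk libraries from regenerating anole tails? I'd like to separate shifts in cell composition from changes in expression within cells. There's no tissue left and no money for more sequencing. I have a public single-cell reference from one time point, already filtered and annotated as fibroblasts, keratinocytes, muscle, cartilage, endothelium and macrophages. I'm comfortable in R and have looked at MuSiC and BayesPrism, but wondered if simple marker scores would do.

I'd use BayesPrism, with marker scores as a cross-check. It estimates both composition and expression within each cell type, and tolerates reference mismatch reasonably well. MuSiC gives only proportions and relies on having several individuals in the reference, so it is a useful second opinion if you have those. Marker scores would do for asking whether muscle or macrophages rise or fall, but can't separate more cells from more expression per cell.

Supply raw counts with matching gene identifiers, keep protein-coding genes, and remove mitochondrial, ribosomal protein and sex-linked genes. Use your six labels as cell types, with subclusters of at least 50 or so cells as states, and start with the defaults. The resulting fractions are shares of RNA rather than cell counts.

The main weakness is that anything absent from the reference gets assigned to one of those six types. Yours lacks red cells, which are nucleated in lizards, as well as ependymal cells, Schwann cells and lymphocytes. Plot hemoglobins and markers such as GFAP, MPZ and CD3E in the bulk first. If they vary appreciably, try recovering those populations from the unfiltered public data, or exclude their characteristic genes. Nucleated red cells may also carry growth factor and metalloprotease transcripts, which would still be misassigned after you drop hemoglobins. That is uncertain in anoles, so check hits that track hemoglobins in any red cells you recover, and report unresolved ones as whole-tissue changes with blood as a possible source. Check also whether the muscle cluster is mostly progenitors, since mature fibers rarely survive single-cell preparation.

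For composition, test logit-transformed fractions across time in limma. For expression, run DESeq2 on the original counts with and without two composition covariates, such as the leading principal components of the log-ratio fractions. Genes that keep their time effect and also change in BayesPrism's estimates for one cell type are your best candidates. If composition tracks time almost perfectly, no method will separate the two cleanly.

Before interpreting anything, simulate mixtures from held-out reference cells, changing only the proportions. Genes that appear regulated there are likely artifacts. Put most trust in abundant cell types near the reference time point, and fall back on marker trends for stages that fit poorly.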